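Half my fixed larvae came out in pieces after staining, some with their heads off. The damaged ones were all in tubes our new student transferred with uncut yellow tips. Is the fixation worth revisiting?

Probably not. With all the damage in the tubes transferred with uncut yellow tips, the tips are almost certainly responsible. The opening is narrow enough to catch a larva at the head or yolk, and fixed tissue snaps when it is forced through. If the intact larvae shared the same fixation and stained well, leave that step alone.

Have the student use a wide-bore glass Pasteur pipette with a fire-polished end, or a plastic transfer pipette. A blue tip cut to an opening of about 2 mm also works. Draw the larvae up slowly, keep them near the mouth, and let them sink out into the next solution. Rinsing the pipette in PBS with 0.1% Tween first stops them sticking inside.

Better still, keep them in one tube throughout. Let them settle, remove the liquid with the tip well clear of them, leave about 50 µl behind, and run the next wash down the wall. A dark background makes them easier to see. It is worth watching the student do one round, since vigorous mixing or a tip pushed to the bottom can do similar damage.

For reassurance, split a dozen spare fixed larvae between an uncut tip and a wide pipette, transfer them several times, and compare them under the dissecting scope. If they still break during a gently handled run, check any proteinase K or trypsin step first, because overdigestion makes them fragile, and try halving the time. Only then would I revisit fixation, using fresh 4% PFA overnight at 4°C, provided your antibody tolerates it.

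The intact larvae should be fine to use, and detached heads may still give good brain images if your region is undamaged and you know which group they came from.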